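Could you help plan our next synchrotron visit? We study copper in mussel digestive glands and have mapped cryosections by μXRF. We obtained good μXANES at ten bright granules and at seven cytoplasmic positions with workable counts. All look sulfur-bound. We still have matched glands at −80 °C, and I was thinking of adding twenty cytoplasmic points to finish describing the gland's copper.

Measure bulk XANES on the matched glands first, keeping them frozen, and compare it with the granules. Cytoplasm with workable counts may itself be copper-enriched, so twenty similar points could agree while missing a larger, dilute pool with different ligands.

Using identical standards and calibration, test whether a combination of your point spectra reproduces the bulk. A mismatch suggests missed copper or a preparation artifact. Base gland-wide statements on the bulk result. This caution rests on limited plant evidence, and the comparison will show whether it matters in your mussels.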